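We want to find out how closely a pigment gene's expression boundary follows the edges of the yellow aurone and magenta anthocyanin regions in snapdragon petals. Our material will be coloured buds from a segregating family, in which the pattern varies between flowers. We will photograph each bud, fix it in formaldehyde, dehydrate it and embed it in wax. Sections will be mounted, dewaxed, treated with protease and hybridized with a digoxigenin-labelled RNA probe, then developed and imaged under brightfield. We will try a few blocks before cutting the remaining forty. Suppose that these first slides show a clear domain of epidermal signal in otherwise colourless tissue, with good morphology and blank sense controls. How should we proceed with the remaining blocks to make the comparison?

Blank sense controls make nonspecific probe binding and endogenous enzyme activity unlikely sources of the epidermal signal. Protease can erode an epidermis and create a false edge, but good morphology argues against that. The expression domain is therefore credible.

The colourless background is more troubling, because these petals began yellow and magenta. Aurone and anthocyanin glycosides are small vacuolar molecules that dissolve in water and alcohol. Fixation makes membranes leaky, dehydration can extract the pigments, and the alcohols and hot washes after dewaxing can remove whatever remains. The finished slides thus show only one of the two boundaries being compared. They do not reveal when the other disappeared. Formaldehyde can link phenolic compounds to proteins, so some colour might still be present in the wax, where routine processing would destroy it unrecorded.

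The photographs would be a weak substitute. They show the outside of a curved, folded bud, whereas each section is a thin slice of tissue that has since shrunk. Matching the two could easily introduce an error of many cells, as large as the offset of interest. Nor can another flower supply the missing edge, since the pattern varies within the family. Pigment position has to be recorded in the same tissue that is hybridized.

Processing all forty blocks unchanged therefore carries a high risk of giving good expression images with no precise pigment edges to compare. They should be held while a few sections from the trial blocks are examined still in wax, with minimal contact with water. If both colours remain and agree with the bud photographs, photograph every section before dewaxing, then overlay its own hybridized image using the cell outlines. If either colour has already gone, the existing blocks can support only a coarse comparison for that pigment, and the close measurement needs fresh petals, nicked at the colour edges and photographed before fixation so that the marks survive into the sections.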